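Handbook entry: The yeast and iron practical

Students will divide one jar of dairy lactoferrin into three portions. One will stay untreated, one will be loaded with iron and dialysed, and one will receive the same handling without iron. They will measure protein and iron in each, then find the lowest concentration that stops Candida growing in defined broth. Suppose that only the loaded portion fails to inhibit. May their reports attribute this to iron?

1. Note where the portions came from. Between products, iron content can mislead, because equally depleted lactoferrins can differ severalfold in potency. Here everything comes from one jar, so a second supplier is unnecessary.
2. Base doses on protein measured after dialysis, since a diluted sample would look less active.
3. Compare the handling control with the untreated portion. Its retained activity shows that handling alone does not explain the loss.
4. Accept the straightforward reading. Iron loading is known to abolish measurable inhibition by lactoferrin alone, so students should credit the loss to iron.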